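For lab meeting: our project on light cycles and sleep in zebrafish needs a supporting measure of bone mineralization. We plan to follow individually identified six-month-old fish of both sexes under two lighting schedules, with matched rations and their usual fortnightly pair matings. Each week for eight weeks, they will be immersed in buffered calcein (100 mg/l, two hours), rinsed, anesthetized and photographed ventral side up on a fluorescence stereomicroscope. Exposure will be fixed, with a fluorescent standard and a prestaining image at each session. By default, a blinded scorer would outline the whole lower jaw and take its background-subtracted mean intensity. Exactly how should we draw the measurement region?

I need the region to report calcein bound to bone, and to do so equally under both lighting schedules. Lamp drift is covered by the standard and fixed exposure, and scorer bias by blinding. Label will carry over between weeks, but the prestaining image lets me subtract it along with autofluorescence. Matched rations remove the most obvious dietary difference.

What else lies inside an outline of the whole lower jaw? These are breeding adults of both sexes, and as I recall, males carry keratinized breeding tubercles on the lower jaw as well as on the pectoral fins. From below, those would overlie or flank the bone. They could scatter its signal, and their rough, shedding surfaces might retain calcein. I am unsure how much dye they hold, but anything freshly retained would survive subtraction of the prestaining image and be counted as mineral.

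Would that merely add noise? Tubercles depend on androgens, and lighting can alter reproductive state, so they could differ systematically between my groups. Matching the mating schedule does not match hormone levels, and following individuals or adjusting for sex would not remove a treatment effect within males. I could get a clean, repeatable difference in jaw fluorescence that came from skin. A whole-jaw outline also includes the soft tissue between the two sides, making its mean depend on jaw shape. Since a narrower region costs almost nothing, I see no reason to accept either problem.

I will draw paired strips along the left and right dentary, at fixed proportional positions between the symphysis and jaw joint, choosing a stretch clear of tubercles in males and using it in both sexes. I will place them on brightfield images, check at each session that they remain clear, and apply the same masks to the aligned prestaining and poststaining images. The whole-jaw default carries a plausible, avoidable risk of reading a reproductive change as mineralization, though that judgment rests partly on my recollection of the anatomy.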